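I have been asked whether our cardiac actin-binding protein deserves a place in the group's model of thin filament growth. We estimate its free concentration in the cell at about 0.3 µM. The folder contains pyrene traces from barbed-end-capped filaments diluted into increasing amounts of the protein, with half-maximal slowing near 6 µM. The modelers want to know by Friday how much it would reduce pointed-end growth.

The natural first move is to treat 6 µM as the affinity, calculate 5% occupancy, and drop the protein. But that number describes subunit loss, and blocking addition can take a hundredfold less. I need to titrate it from low nanomolar upward on barbed-end-capped seeds, add 2 µM pyrene-labeled actin, and divide the initial slopes by the protein-free slope. Fitting r = 1 − A·c/(K + c) gives maximal inhibition A and midpoint K. The modelers need r at c = 0.3 µM. Such gaps are known from only one family in vitro, so I cannot simply rescale.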